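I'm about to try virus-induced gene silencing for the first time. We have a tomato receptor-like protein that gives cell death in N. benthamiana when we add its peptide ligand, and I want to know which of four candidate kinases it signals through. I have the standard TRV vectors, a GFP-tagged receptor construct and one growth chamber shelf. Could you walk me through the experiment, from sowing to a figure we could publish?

Silence each kinase in young plants, express the receptor three weeks later, then add peptide and look for loss of cell death. Allow about six weeks per run.

First, use the SGN VIGS Tool to choose a roughly 300 bp fragment per kinase, covering its close duplicate copies, and clone each into TRV2. Your controls are a GUS fragment as the negative, PDS to show silencing by bleaching, and SOBIR1, which most receptor-like proteins need. Avoid the common TRV2-GFP control, because it would silence your tagged receptor.

Grow plants at 21 to 23 °C with 16 hours of light, as heat weakens silencing. Six per construct plus two for PDS makes 38 pots. At two to three weeks, resuspend the Agrobacterium cultures in 10 mM MES pH 5.6, 10 mM magnesium chloride and 150 µM acetosyringone. Mix TRV1 and TRV2 at a final OD600 of 0.4 each, rest for two hours and infiltrate two leaves. PDS plants should bleach within two weeks.

At three weeks, infiltrate the receptor at OD600 0.3 to 0.5 into expanded leaves at the positions that bleached in PDS plants. One or two days later, infiltrate the lowest reliably lethal peptide dose, found beforehand by testing about 0.1 to 10 µM. Include receptor-only and peptide-only patches, plus an unrelated trigger such as Rx with PVX coat protein to show the leaf can still die. Sample parallel patches for RT-qPCR, aiming for 70% knockdown, and an anti-GFP blot, since losing a kinase can destabilise the receptor.

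Score blind on a 0 to 4 scale after three to five days. Run three independent batches and confirm hits with a second, non-overlapping fragment. If a hit also lowers receptor levels, the weaker cell death could simply reflect less receptor. In that case, co-express the receptor in unsilenced plants with either the wild-type kinase or a kinase-dead version, which can compete with the native protein. Less death with the dead version at comparable receptor levels supports a signalling role. If only SOBIR1 silencing works, co-silence related candidates to test redundancy.

For the figure, show representative leaves, stacked bars of scores, knockdown levels and the receptor blot. Compare each kinase with GUS using an ordinal or rank-based test, counting plants as replicates and accounting for batch.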